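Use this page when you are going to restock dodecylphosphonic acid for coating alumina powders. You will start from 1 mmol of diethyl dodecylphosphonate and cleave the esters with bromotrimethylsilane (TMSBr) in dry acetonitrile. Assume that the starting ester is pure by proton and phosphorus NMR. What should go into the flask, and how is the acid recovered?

Plain TMSBr is the right reagent. Some deprotections also need 3-mercaptopropyl silica and triethylamine, because N-Boc piperidinyl diethyl phosphonates are prone to N-alkylation when the Boc group and esters come off together. This substrate carries only a hydrocarbon chain, with no amine or other group at risk, so those additives serve no purpose here.

1. Dissolve the dried ester in dry acetonitrile under nitrogen. Moisture would destroy the reagent.
2. Cool the flask in ice and add 5.0 equivalents of TMSBr dropwise. Work in the hood, because the reagent is corrosive and fumes in air.
3. Stir at room temperature until cleavage is complete, usually overnight. The ethyl groups leave one after the other, so stopping early gives monoester.
4. Evaporate through a cold trap. This removes solvent, excess reagent and ethyl bromide.
5. Stir the residue in aqueous methanol, which converts the silyl esters to the acid.
6. Concentrate and dry the solid under vacuum so that it weighs accurately, then bottle it for the coating work.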